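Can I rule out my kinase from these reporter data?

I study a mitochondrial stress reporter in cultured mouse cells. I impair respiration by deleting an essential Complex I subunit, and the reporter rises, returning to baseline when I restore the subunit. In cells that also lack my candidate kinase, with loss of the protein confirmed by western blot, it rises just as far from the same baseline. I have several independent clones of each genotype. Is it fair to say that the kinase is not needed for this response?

Yes, that is a fair reading. Results like yours become doubtful when respiration is blocked with a reactive chemical such as cyanide. The chemical may turn on the promoter by an additional route, so a mutant can appear normal despite having lost the real relay. In that situation, you would compare selective inhibitors and check whether the compound still works without its target.

You removed the subunit genetically, and restoring it reverses the response. There is no added compound to supply a second signal, so those drug controls are unnecessary.

Go ahead with the usual comparison. In each kinase background, subtract the reporter value with Complex I intact from the value with the subunit deleted, keeping everything on a linear scale. Divide the increase without the kinase by the increase with it, and give a confidence interval based on your independent clones.

If the interval sits close to one, write that the kinase is not required for reporter induction after Complex I loss in these cells. Another kinase could be compensating, which would be a reasonable next question.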